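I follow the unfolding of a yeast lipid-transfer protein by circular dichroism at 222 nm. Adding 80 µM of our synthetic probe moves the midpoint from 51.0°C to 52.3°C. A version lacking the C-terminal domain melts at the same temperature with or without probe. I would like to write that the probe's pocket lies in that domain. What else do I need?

Even a detergent can produce a 1–2°C shift that disappears with a domain, so this pattern need not mean a pocket. Repeat the melts on both constructs with 80 µM CHAPS beside probe and vehicle, keeping solvent identical. If detergent and probe behave alike, the melts cannot locate a site. Findings vary between proteins, and detergents can destabilize as well as stabilize, so measure the sign and size of your own background. Whatever you see, claim a pocket only after an independent titration, such as surface plasmon resonance, shows saturation with plausible stoichiometry.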